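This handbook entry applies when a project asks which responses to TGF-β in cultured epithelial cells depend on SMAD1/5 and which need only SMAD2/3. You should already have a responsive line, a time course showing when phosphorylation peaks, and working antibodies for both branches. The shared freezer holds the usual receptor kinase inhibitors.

1. Pair 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. LDN-193189 alone stops BMP-induced SMAD1/5 phosphorylation but only weakens the TGF-β response, perhaps because inhibited ACVR1 still presents SMAD1/5 to TGFBR1.
2. Harvest at the peak, because natural decay can resemble inhibition.
3. Verify baseline phospho-SMAD1/5 in TGF-β-treated cells, since a clean BMP4 control cannot establish this.
4. Keep the lowest effective SB-431542 dose and confirm that phospho-SMAD2 remains strong. SMAD2 tolerates slight TGFBR1 inhibition, but higher doses silence it too.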